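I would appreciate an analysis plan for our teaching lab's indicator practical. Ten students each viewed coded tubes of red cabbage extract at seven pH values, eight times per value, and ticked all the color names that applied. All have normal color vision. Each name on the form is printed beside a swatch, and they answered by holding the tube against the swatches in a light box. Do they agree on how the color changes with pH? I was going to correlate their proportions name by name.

Go ahead with that plan. It would mislead if students applied names by personal habit, with one calling "violet" what another calls "mauve." A shared change would then appear in different columns, and you would need to correlate each student's distances between stimuli. Your students matched tubes to the same labeled swatches, so each column has one meaning for everyone.

Make a table of proportions for each student, with pH values as rows and color names as columns. Subtract each column's mean to focus on changes with pH. Calculate Pearson's r over corresponding cells for all 45 student pairs and report the average. Because those pairs overlap, get the confidence interval from a jackknife that leaves out one student at a time. Shuffling pH labels within students gives a chance level, and comparing random halves of each student's viewings shows how noisy the answers are.

Finally, plot each color's proportion against pH. Where students consistently choose different swatches, treat it as a real disagreement in reading the indicator.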